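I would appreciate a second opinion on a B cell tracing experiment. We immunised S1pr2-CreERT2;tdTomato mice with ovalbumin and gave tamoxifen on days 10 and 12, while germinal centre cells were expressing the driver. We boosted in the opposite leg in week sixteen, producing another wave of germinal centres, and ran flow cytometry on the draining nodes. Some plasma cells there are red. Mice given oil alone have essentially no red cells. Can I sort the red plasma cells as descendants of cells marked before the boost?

The gap of about fourteen weeks between your last dose and the boost settles this. Tamoxifen and its active metabolites persist for days, sometimes longer after heavy dosing, but your second wave began long after they could drive recombination.

Dose timing becomes misleading when a later population switches on the driver while drug remains. If that population also makes more CreERT2, it can end up better labelled than the intended one. In your mice, even much stronger expression after the boost would meet no drug, and the oil controls address recombination without it. You need neither a series of delayed doses nor another driver.

Go ahead with the sort. Gate on live single cells, identify plasma cells with your usual markers, set the tdTomato threshold using the oil controls, and collect the positive cells separately from each mouse. Describe them as descendants of cells that expressed the driver during the primary response. As with any incomplete labelling, a negative cell is not necessarily a new recruit.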